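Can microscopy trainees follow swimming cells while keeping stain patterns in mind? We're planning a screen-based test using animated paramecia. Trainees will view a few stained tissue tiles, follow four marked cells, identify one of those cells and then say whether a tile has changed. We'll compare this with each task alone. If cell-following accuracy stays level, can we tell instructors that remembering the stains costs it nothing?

What stands out is that all the cell following happens while the tiles are already in memory, and the cell answer comes first. With discs and plain colours, that order often leaves tracking looking untouched, even at calibrated difficulty. Yet both tasks suffer when they begin together, are probed together and need just one answer.

It isn't known whether that carries over to cells and stains, so run a pilot before advising anyone.

Tune each task alone to about 70% correct. As your first alternative, show the tiles and marked cells simultaneously. Blank the tiles and remove the marks during swimming, then freeze the cells and display both probes. Only then ask about either cells or tiles, chosen randomly.

Run your original order too, with the same target count, viewing time and single question. Compare each version with visually identical single-task blocks, trainee by trainee and overall.

If neither shows a tracking loss, check for ceiling scores and collect more trials before reassuring the instructors. If either does, use that version and tell them that remembering stains can interfere with following cells.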